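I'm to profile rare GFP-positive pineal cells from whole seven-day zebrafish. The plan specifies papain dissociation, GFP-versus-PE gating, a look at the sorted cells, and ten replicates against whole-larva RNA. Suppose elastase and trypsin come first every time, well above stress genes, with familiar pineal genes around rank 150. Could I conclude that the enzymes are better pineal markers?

My only evidence of identity would be a glow, with every tissue in the body eligible to supply it. When two populations meet one definition, the intended one acquires the other's traits on paper. Inflamed mouse skin does this to immunologists: cells bearing a neutrophil marker also display macrophage markers, and their activities get assigned to macrophages.

My enzymes would more probably come from co-sorted pancreas, whether autofluorescent or faintly expressing the reporter. Either could survive the gate and my inspection, ten times over. Huge, tissue-exclusive transcripts can beat real markers: a contaminant providing 4% of sorted RNA and 0.2% of the reference could approach twentyfold enrichment.

So I couldn't call them pineal, and qPCR on that RNA would add nothing. I'd hybridize intact larvae to see where the enzymes are expressed, and flag genes that follow them across replicates. The familiar genes at rank 150 would tell me how far to dig, and I'd test nonpancreatic candidates in situ throughout that range.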